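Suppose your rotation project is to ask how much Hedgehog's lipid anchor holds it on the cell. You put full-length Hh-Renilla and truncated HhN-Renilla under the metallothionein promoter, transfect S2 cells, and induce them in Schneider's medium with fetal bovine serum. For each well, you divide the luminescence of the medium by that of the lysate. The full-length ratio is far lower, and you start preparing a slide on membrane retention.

Repeat the experiment with added cholesterol before you show that slide. Hedgehog uses cholesterol as a reactant when it cleaves itself. Fly cells make none, and serum may not keep up with overexpression. The leftover precursor sits in the endoplasmic reticulum, lighting up your lysate. You may be blaming the anchor for retaining protein that never received one.

Give both cultures water-dispersible cholesterol at 1×, which is 4 µL of a 250× stock per mL. Supplement for five days, including every medium change, then induce for 36 hours in fresh medium with cholesterol and 100 µM copper sulfate.

To settle the dose, try 0, 0.5×, 1× and 2×, plus carrier alone. Blot lysates for the signalling domain and calculate f = processed/(processed + precursor) from the bands near 56 and 80 kDa. Take the lowest dose at which f levels off in healthy cells.

If cholesterol was limiting, full-length cleavage and secretion will rise, while HhN secretion will not. Even the remaining gap does not measure anchor strength, because the two proteins traffic differently.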